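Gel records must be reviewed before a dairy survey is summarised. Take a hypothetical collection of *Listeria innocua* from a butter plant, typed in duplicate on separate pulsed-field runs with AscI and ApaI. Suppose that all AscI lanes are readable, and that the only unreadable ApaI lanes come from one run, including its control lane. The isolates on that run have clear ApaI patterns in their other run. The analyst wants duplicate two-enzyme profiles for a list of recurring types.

Repeat the failed run, after checking the enzyme, buffer and incubation conditions. Use well-washed plugs and the same control, and accept the gel only when that control gives its expected pattern.

A different response is needed when particular isolates give good AscI patterns but fail ApaI again on fresh plugs while the control cuts. Some dairy *L. innocua* behave that way, including abundant types that recur for years, and requiring both profiles then understates persistence. The first resort in that case is to retain them under their AscI types.

Here the control failed along with the samples, and the same isolates cut on another run. They are demonstrably typeable with ApaI, and the fault lies with one run. Dropping to a single enzyme would give up discrimination for no benefit.

Once the repeat is satisfactory, group isolates that are indistinguishable with both enzymes, and list each group's first and last dates. Apply a stated threshold, such as recurrence over six months. The analyst should keep the requirement for both profiles.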